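An ecologist would expect a predatory bug with only one kind of prey available to eat its usual ration. But if it has just had two days of richer food, it takes far fewer, probably because it is still drawing on those meals.

Similarly, washed bacteria that cannot make a needed cofactor may divide normally for hours inside host cells, probably using leftovers from their broth. Both assays are partly measuring the conditions that came before them.

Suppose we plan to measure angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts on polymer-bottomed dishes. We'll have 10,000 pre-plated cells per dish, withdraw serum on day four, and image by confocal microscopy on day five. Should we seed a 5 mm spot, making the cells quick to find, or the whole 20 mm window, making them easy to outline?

Here the earlier condition is crowding, about 500 cells/mm² against 30. We have no depleted reserve to point to, so the analogy suggests no supplement. What we know is that on glass, by an unidentified mechanism, sparse cells become myofibroblast-like in about five days, with weaker release and little or no entry. If polymer does likewise, using the whole window would cost us our signal.

Take the spot. Seed the 10,000 cells in 10 µL, keep them humid, and top up after 1–2 hours. Image where density exceeds about 300 cells/mm². Since that target comes from glass, verify it with a density series on your dishes, checking entry and α-smooth muscle actin.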